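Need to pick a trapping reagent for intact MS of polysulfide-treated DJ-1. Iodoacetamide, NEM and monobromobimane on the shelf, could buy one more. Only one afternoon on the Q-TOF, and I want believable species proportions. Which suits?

I'd buy HPE-IAM, the hydroxyphenyl derivative of iodoacetamide. It tends to preserve sulfur chains better than your three reagents, which matters most when you want proportions. Each label adds 177.08 Da, with additional sulfurs appearing in steps of 31.97 Da.

Start with 10 to 20 µM DJ-1, quickly spin out excess polysulfide, and collect directly into 5 mM HPE-IAM at pH 7 to 7.4. Label for 30 minutes at 37 °C in the dark, then desalt into 0.1% formic acid and keep it cold. Keep DTT and TCEP out. Human DJ-1 has three cysteines of differing accessibility, so prepare a parallel set labeled in 4 M guanidine.

Of the reagents you already have:

- Iodoacetamide is the best fallback, although slow trapping allows sulfur exchange, and it adds 57.02 Da.
- Monobromobimane is useful if you also want fluorescence, but is light sensitive and can perturb sulfur chains.
- NEM is fast and good for counting accessible thiols, but can strip sulfur and make persulfide look like thiol.

The particular trap with DJ-1 is that Cys106 readily forms a sulfinic acid. Two oxygens and one sulfur both add about 32 Da, and you cannot resolve that difference on the intact protein. Treat an aliquot of each labeled sample with 20 mM DTT: trapped persulfide loses its label and extra sulfur, whereas sulfinic acid stays.

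Prepare everything before your slot, and check treated, unlabeled protein on a non-reducing SDS gel. If it shows dimer, report that fraction and inspect the dimer mass range too, since sulfur bridges might break during trapping and be counted as persulfide.

On the Q-TOF, run unlabeled protein and the reduced, labeled control first, and use whichever labeling condition gives a clean, complete label count. Follow with treated samples in triplicate, their DTT controls, and samples trapped at 2 and 10 mM. Proportions that hold across reagent concentrations are much more believable, while drifting ones mean trapping is shaping the result. Use identical deconvolution settings and gentle source conditions throughout, and report relative abundances, since the species may ionize differently.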